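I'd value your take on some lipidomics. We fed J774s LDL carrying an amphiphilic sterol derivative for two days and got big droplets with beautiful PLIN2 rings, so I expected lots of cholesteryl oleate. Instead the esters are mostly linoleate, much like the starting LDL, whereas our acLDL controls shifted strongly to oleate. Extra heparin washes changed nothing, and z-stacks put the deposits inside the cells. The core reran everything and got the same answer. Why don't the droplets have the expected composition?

Your "droplets" are probably lysosomes full of undigested LDL cargo. Hydrolysis followed by ACAT re-esterification favours oleate, as in your acLDL controls, so retained linoleate suggests your derivative blocks lysosomal processing.

PLIN2 can form convincing rings around endolysosomal lipid in macrophages fed LDL carrying cholesteryl hemisuccinate. That may not hold for your cells and derivative, so test the ringed structures themselves. They could also be separate, triglyceride-rich droplets, and whole-cell lipidomics can't tell you which structure holds the ester.

Co-stain for LAMP1, PLIN2 and neutral lipid, with single-stain and no-primary controls. In single confocal slices, LAMP1 peaks flanking the lipid indicate an endolysosome regardless of PLIN2. Set the threshold so acLDL droplets stay negative, and check triglyceride in your existing data. Then repeat the loading with an ACAT inhibitor, including acLDL and LDL without the derivative. Lysosomal ester should persist while the acLDL ester falls sharply.

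If the ringed deposits lack LAMP1, float them on a sucrose gradient and analyse them separately, checking for lysosomal contamination. EM can settle whether a bilayer encloses them.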